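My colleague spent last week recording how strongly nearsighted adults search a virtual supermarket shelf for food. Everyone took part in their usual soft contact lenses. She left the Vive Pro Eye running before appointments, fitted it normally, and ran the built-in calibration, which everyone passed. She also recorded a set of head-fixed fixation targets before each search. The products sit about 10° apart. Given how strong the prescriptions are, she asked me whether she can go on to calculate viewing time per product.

The correction was worn as contact lenses, so there were no frames inside the headset. Prescription wearers run into a particular problem on this device when their glasses push the lower rubber flaps against the headset lenses and hide the infrared illuminators. Contacts cannot move those flaps, whatever their strength, and their wearers generally track about as well as people who need no correction. Her ordinary fitting was appropriate, and the prescriptions give her no reason to repeat sessions or drop anyone.

She can continue with the usual analysis.

1. She should extract one second of data from each fixation target, starting half a second after its appearance, so that the eyes have had time to arrive.
2. For every sample, she should find the angle between the reported gaze direction and the line from the eye to the target. Averaging those angles gives accuracy, and taking their standard deviation gives precision. This applies to any participant, because a passed calibration does not measure either quantity.
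3. She should look at left and right eyes individually and count consecutive identical values. A combined signal can mask a poorly tracked eye, and some software fills gaps by repeating its last reading.
4. She should confirm that the targets covered the shelf's positions and depths, then draw product regions with margins that accommodate the measured errors. Errors of a degree or two would leave ample room at her spacing, although the corners deserve the closest look.
5. Finally, she should sum the durations of valid samples within each region for each trial, and report missing time alongside the totals.

A recording that cannot distinguish neighboring products should be handled under the same quality rule she would use for anybody else. My review is that the collection procedure was sound and she should calculate the viewing times as planned.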